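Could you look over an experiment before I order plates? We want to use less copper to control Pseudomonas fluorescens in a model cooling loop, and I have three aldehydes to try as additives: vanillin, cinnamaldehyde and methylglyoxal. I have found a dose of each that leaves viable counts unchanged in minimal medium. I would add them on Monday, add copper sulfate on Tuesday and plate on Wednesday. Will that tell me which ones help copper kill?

Add a second arm in which each aldehyde goes in on Tuesday, together with the copper. Timing can reverse an aldehyde's effect, so Monday dosing alone could make you discard a useful additive.

In Mycobacterium tuberculosis, methylglyoxal increases killing when given with copper but appears protective when given beforehand. Para-hydroxybenzaldehyde sensitizes with a 24-hour lead and appears protective without one. The protection is poorly documented, and your organism may behave differently.

1. Split one suspension between both arms on Monday, so all cells spend equally long in minimal medium.
2. Give each arm untreated, aldehyde-only, copper-only and combination wells.
3. Use several copper concentrations, since the partially lethal dose drifts between runs.
4. Plate from undiluted through 10⁻⁶ to capture both increased and decreased survival.
5. For each arm and dose, calculate I = log10(combination / aldehyde only) − log10(copper only / untreated).

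Negative values mean sensitization, and positive values mean protection. Confirm that aldehyde alone remains harmless, copper alone leaves countable colonies, and the sign repeats with fresh cultures. Drop an additive only after both schedules fail.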